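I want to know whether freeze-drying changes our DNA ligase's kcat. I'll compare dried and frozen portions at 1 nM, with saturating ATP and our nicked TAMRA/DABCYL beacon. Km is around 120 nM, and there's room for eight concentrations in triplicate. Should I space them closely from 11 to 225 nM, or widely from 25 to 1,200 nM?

The wide design trusts the response to hold up at heavy loading, where molecules that interact can deliver less. A greasy antibiotic peptide can even inhibit bacteria on agar at low doses and fail at high ones, for unknown reasons. A comparable decline in your beacon would lower both kcat estimates, and not necessarily equally.

Take the close spacing. Above about 300 nM, one beacon of this type brightens late and gives falling rates, although the little gel evidence available shows no inhibition at up to 1,200 nM. Twice Km gives only two-thirds of Vmax, so treat small differences cautiously. Find room for single wells at 300, 600 and 1,200 nM to locate your ceiling, and verify any downturn by gel before calling it substrate inhibition.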